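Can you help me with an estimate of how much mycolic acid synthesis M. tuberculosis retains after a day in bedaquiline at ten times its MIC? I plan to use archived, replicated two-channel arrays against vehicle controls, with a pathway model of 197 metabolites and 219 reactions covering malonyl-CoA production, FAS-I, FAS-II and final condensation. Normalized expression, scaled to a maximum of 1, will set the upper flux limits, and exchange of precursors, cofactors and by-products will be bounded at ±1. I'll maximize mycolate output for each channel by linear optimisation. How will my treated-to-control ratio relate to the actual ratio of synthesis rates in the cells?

I'm tempted to assume that the model's crudeness cancels in a ratio, but that requires flux per unit of transcript to be the same in both cultures. Bedaquiline inhibits ATP synthase, and after a day at ten times the MIC I'd expect ATP to be severalfold lower and growth to have stopped, even though most cells remain alive.

Each mycolate needs roughly 40 ATP for malonyl-CoA formation, plus more for activation before condensation. Yet my exchange bounds offer both cultures identical ATP and precursor supplies. The drug's main effect is therefore missing from the treated model alone, and cannot cancel. If those shared bounds limit both solutions, I could even get a ratio of exactly one.

I also worry about normalization. Loading equal RNA and rescaling removes any overall fall in message per cell, leaving only relative shifts. Repression of FAS genes may lower my prediction, but existing enzymes persist after their transcripts fall, so that decrease needn't track flux either. Agreement with the real rate would be coincidental.

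I expect my ratio to overstate the synthesis retained, possibly severalfold: the model may show moderate reduction while the energy-starved cells make very little. It is neither a calibrated estimate nor a guaranteed upper bound, and I'd report it only as relative transcriptional capacity. For the actual ratio, I'd pulse both cultures with labelled acetate at 24 hours and measure incorporation into mycolic acid methyl esters per cell, checking precursor labelling because acetate activation also needs ATP.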